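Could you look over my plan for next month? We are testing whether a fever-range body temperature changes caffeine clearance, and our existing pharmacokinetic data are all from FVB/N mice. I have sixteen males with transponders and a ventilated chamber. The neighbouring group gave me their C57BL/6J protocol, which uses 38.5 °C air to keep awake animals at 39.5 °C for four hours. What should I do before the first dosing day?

Establish your own chamber setting first, because the borrowed one could overheat FVB/N. Strains can need settings about 5 °C apart: C58/J, although cooler at rest than C57BL/6J, requires just 33.5 °C and tops 40 °C on your neighbours' protocol.

Put two or three mice in at about 33.5 °C and scan them every five minutes. Whenever they settle below target, increase by 0.5–1 °C. Reduce the heat as any nears 40 °C, and remove and cool it at 40.5 °C or if distressed. Schedule dosing once each holds 39–40 °C for four hours.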